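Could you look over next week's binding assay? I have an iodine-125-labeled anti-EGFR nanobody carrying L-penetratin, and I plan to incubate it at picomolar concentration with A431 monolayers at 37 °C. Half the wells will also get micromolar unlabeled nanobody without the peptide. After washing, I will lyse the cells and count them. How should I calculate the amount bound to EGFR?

Add verified receptor-free cells, ideally an A431 EGFR knockout, with and without blocker under matched conditions. Peptide-free nanobody partly blocks this conjugate even on nominally receptor-negative HEK293 cells, so total minus blocked binding need not be EGFR binding, or even a lower bound on it.

Calculate that drop for each line. A knockout drop beyond replicate scatter means some blockable signal is receptor-independent. In that case, first try subtracting it from the A431 drop. This correction is unvalidated and assumes equal displaceable background on both lines, so present it as an estimate beside the uncorrected value.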